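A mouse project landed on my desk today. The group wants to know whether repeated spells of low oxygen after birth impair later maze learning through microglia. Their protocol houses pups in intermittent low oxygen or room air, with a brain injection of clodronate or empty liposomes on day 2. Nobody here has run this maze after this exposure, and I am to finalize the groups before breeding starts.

I should add saline and uninjected pups under both oxygen conditions. Empty liposomes can alter newborn rat microglia, although the evidence is limited and may not transfer to mice. Low oxygen might impair learning only alongside liposomes or injection, so clodronate could prevent damage we partly caused.

For each treatment and sex, I will calculate low oxygen minus room air performance, then compare these differences with confidence intervals. If all three controls share a deficit that clodronate reduces, that supports our hypothesis. If only injected controls show it, I cannot blame oxygen alone.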